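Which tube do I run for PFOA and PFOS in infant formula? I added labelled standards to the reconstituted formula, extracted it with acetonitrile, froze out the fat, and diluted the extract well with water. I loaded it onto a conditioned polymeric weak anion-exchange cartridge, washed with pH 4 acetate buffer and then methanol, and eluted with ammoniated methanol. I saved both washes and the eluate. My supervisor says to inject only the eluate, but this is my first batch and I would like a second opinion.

Your supervisor is right, and the ammoniated methanol is the tube to run.

An organic wash is a real concern with magnetite particles coated in primary-secondary amine, known as Fe3O4-PSA. Solvent alone can release long-chain PFAS from that material, so an acetone wash may take most of the analyte and leave little for a basic eluent. You used a polymeric weak anion-exchange cartridge, though. After the pH 4 buffer, its amine groups are positively charged and hold PFOA and PFOS through a methanol wash, while neutral interferences pass out. Ammonia then removes the charge and releases the acids. Your sequence is the one the cartridge was designed for.

You can finish in the ordinary way.

1. Evaporate the eluate nearly to dryness under a gentle stream of nitrogen.
2. Redissolve it in the volume and solvent that your LC-MS/MS method specifies, matching the calibration solutions.
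3. Transfer it to a polypropylene vial with no PTFE in the cap, because fluoropolymer parts can contribute background.
4. Run it alongside calibration standards, a procedural blank and spiked formula. The blank reveals contamination from reagents and equipment, and the spike checks accuracy in your matrix.
5. Quantify each compound from its peak-area ratio to the labelled standard. Divide the amount in the original portion by the mass of formula taken, and state whether you are reporting on powder or prepared feed.
6. Calculate spike recovery as 100 × (amount found − unspiked amount) / amount added. Corrected values of 70–120%, with relative standard deviations below 20%, are reasonable targets. Check that the labelled standards also meet your lab's usual signal limits.

You do not need to inject the washes for these two acids. Neutral precursors can leave in the methanol wash, but they are not among your targets. Once the batch passes its routine checks, you can discard both washes.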